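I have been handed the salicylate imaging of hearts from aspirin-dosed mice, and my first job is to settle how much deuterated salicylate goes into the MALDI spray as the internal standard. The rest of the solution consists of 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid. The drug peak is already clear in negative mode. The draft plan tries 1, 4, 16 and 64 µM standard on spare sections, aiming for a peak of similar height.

Do fourfold steps worry me? They would if I were adding peracetic acid, which changes norharmane crystals at millimolar levels and goes from helpful near 5 mM to harmful at 10 mM. That calls for tight spacing and microscopy. But this recipe has no oxidant, and my highest addition is only about a thousandth of the matrix molarity. I expect the labeled peak simply to rise with concentration, leaving no hidden optimum between levels. I will run the series as drafted and take the level that comes closest to the typical drug signal.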